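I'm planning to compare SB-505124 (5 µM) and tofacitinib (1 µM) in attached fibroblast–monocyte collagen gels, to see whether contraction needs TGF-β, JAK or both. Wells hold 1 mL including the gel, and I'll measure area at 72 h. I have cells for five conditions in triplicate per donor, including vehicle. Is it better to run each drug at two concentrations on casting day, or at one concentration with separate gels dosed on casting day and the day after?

Look at what the first design holds constant. Every treatment starts at the same moment, in a process that takes days to unfold. Different pathways can matter at different points, so a shared start may suit one inhibitor and hide the effect of another. What looks like a comparison of pathways is then partly a comparison of how well the schedule fits each drug.

That happens with your pair. At those concentrations, SB-505124 reduces contraction when added at 0 h but not at 24 h. Tofacitinib leaves it intact from 0 h and largely blocks it from 24 h. Casting-day treatment would probably tell you "TGF-β only", which would be wrong. The early failure is unexplained, and there is no assurance that more drug would overcome it.

So spend your wells on addition time. Cast everything drug-free and run vehicle, each drug at 0 h, and each drug at 24 h. Pipette the later doses into the medium already there, to keep the secreted factors, and give vehicle to whichever wells aren't getting drug. Make sure that the controls are still uncontracted at that point, since 24 h is only lightly tested. Then compare each arm with vehicle using paired donor means, judging TGF-β mainly on the early dose and JAK on the delayed one.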